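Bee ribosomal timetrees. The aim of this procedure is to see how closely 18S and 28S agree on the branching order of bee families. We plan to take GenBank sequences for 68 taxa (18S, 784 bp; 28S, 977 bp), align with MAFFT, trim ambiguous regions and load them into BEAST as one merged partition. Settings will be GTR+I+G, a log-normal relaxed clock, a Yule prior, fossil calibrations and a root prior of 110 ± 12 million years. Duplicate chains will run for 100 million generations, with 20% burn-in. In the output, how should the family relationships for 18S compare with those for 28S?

Let's imagine the chains converge, the effective sample sizes are high, and we report that the genes agree. Where could we have gone wrong? Working backwards, we reach the loading step, where 18S and 28S became one alignment of at most 1,761 sites. BEAST then fits one tree to all those sites at each step. Duplicate chains only show that we sampled that combined posterior consistently.

Could merging hide a real conflict? The genes are linked in the same ribosomal repeat, so they probably share a history, but their estimated trees can still differ. The conserved 18S may resolve few family splits, while the more variable 28S dominates the result. Even high support therefore wouldn't demonstrate agreement. And the loss of our comparison is certain, whether the genes conflict or not.

So the output will contain no separate 18S and 28S relationships to compare, just one combined posterior and its summary timetree. We need to run each gene separately on the same taxa, or use two partitions with unlinked trees, since unlinking only substitution or clock models still gives one topology. We should avoid calibration constraints that force the family relationships under test, then compare clade posterior probabilities, distinguishing well-supported conflict from poor resolution.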